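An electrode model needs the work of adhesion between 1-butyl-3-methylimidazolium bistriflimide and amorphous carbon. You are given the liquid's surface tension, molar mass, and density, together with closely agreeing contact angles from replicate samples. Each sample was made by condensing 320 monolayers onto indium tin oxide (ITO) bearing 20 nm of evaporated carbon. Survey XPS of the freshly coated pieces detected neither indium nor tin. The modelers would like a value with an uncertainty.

Question 1. The standard route puts the mean angle θ and surface tension γ into W = γ(1 + cos θ), but it assumes that the droplets still sit on carbon. Why is that doubtful?

Answer. The liquid can dislodge the coating after XPS has approved it. Carbon this thin on ITO is liable to open by about 200 monolayers of a bistriflimide, or 100 of a short-chain triflate. At 320, the angles may partly describe ITO, probably making W too low. The size of that bias is unknown, and replicate scatter cannot capture it because all the samples share it.

Question 2. How would you obtain trustworthy angles?

Answer. Calculate the monolayer thickness from molar mass M, density ρ, and Avogadro's constant as h = [M/(N_A ρ)]^(1/3), here nearly 0.8 nm. Deposit 25, 50, 100, 150, and 200 monolayers on coated pieces and separate bare controls, saving undosed references of both.

Above all, examine the dosed coating before measuring droplets. Known limits rest largely on qualitative images, so yours must decide. View gaps and pinholes by SEM at 20,000–100,000×, seeking ITO grains, receding carbon, and tiny droplets amid large ones. Follow up with AFM, where steps around 20 nm indicate lost coating. Reappearing indium strengthens the case, though liquid may obscure it.

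Reject damaged patches and coating edges. Measure both surfaces at one dose preceding any damage, perhaps 50–100 monolayers.

Question 3. What should the modelers receive?

Answer. Send W only from intact samples, stating the dose and scatter. First compare roughness, which coating can increase, and review the entire series. If a continuous film comes before the droplets, they may stand on a wetting layer, so warn that W may not describe dry carbon. If only damaged samples exist, supply apparent angles on an altered surface and withhold W until lower doses have been run.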